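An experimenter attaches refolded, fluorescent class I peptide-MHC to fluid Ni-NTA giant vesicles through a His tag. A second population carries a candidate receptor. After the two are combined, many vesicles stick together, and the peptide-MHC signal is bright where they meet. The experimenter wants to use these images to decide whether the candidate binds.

**Question 1. Do the bright junctions establish receptor binding?**

They do not. Class I peptide-MHC prepared this way can join vesicles and collect between them unaided, possibly because membranes align the molecules and let weak attractions cooperate. Bright junctions could appear even with a dead receptor.

**Question 2. Which measurement should come first?**

Image the peptide-MHC vesicles alone at the same loading. Using background-subtracted means, calculate R = I(contact) / [I(free A) + I(free B)], where A and B are the touching vesicles. Mere overlap gives 1, and a higher value indicates self-binding, provided a lipid dye stays near 1. Average at least three preparations, and test the receptor alone too. CD2 alone is a useful negative control, but it cannot supply another protein's baseline.

**Question 3. What would support a role for the candidate?**

Label the populations differently, and score ligand–ligand and ligand–receptor junctions separately. Look for reproducible enrichment in identified ligand–receptor pairs, judged against the single-protein baselines. Pooling all junctions would credit the receptor with the ligand's own adhesion.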